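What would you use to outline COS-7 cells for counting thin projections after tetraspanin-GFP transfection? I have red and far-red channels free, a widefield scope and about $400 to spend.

I'd use wheat germ agglutinin (WGA) conjugated to Alexa Fluor 647 or CF640R, plus a red phalloidin. WGA outlines the surface independently of your tetraspanin or actin, while phalloidin shows which strands have an actin core. Small packs of both should roughly fit $400, but check prices and buy the WGA first.

- Fix for 15 minutes in warm 4% methanol-free paraformaldehyde. If strands break, add 0.1% glutaraldehyde and quench afterwards with fresh sodium borohydride.
- Stain with 5 µg/ml WGA in HBSS for 10 minutes before any detergent, or the bright Golgi will add haze.
- Wash, postfix for five minutes, permeabilize for three minutes in 0.1% Triton, and add phalloidin for 30 minutes.
- Image sparse cells on #1.5 glass with a 60x or 100x oil objective, exposing for the tips even if the cell body saturates.

Widefield works well on cells this flat. Count blind in the WGA channel, with GFP-CAAX as a control construct, but first trace a few cells in both WGA and GFP. Tubules induced by some membrane proteins stain poorly, even with membrane dyes such as DiI, which would shrink your effect. If WGA misses strands or tips, trace GFP in both groups, using a control that labels its own projections fully.

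Also compare GFP counts and lengths before and after fixation in both groups, and measure live if either falls. For live imaging, CellMask Deep Red is a better choice than WGA, provided you image within about 30 minutes, before much is internalized. If WGA is patchy, cotransfecting mCherry-CAAX gives a continuous outline and leaves untransfected neighbours dark. Check either against GFP too.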